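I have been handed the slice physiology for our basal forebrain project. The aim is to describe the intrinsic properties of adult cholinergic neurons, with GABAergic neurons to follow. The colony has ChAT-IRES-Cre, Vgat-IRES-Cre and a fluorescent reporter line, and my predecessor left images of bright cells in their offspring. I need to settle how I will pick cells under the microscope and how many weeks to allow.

Those images show brightness, but I need identity. A reporter cross marks cells for good if they expressed Cre at any age, whereas a Cre-dependent virus reports only what happens after injection.

For ChAT, that usually matters little here. Close to all cells labeled by a cross are cholinergic, as are about nine in ten or more with virus, so I can use either after staining. For Vgat it matters a great deal, because the cross can light up most cholinergic neurons too. That arm gets virus. Incomplete coverage is fine, as I need only a few good cells.

Wherever I use virus, I will work in this order.

1. I will order a fluorophore-only AAV, such as serotype 10 hSyn-DIO-mCherry, starting at a few times 10^12 genome copies per ml.
2. I will choose atlas coordinates and confirm them with a pilot injection.
3. I will inject about 30 nl on one side at around eight weeks of age, including Cre-negative littermates and a few histology animals, then wait four weeks.
4. I will examine the Cre-negative brains, which should be essentially dark. Label there means lowering the titer or changing the batch.
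5. I will immunostain the ChAT animals for ChAT and divide double-labeled cells by reporter-positive cells within my recording region, aiming for 95% or more. The Vgat animals need Vgat in situ hybridization.
6. Once those checks pass, I will cut 250 µm coronal slices in cold NMDG solution, patch away from the track, and fill cells with biocytin to identify them afterward.
7. If we add chemogenetic receptors, I will label the controls virally too, so both groups sample the same population.

If I keep the ChAT cross, it gets the same staining count at my recording age, and I will inspect every mouse and exclude any with obvious off-target expression. Experience is mixed across labs, for reasons that are unsettled, so our own driver and reporter must pass before I rely on them.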